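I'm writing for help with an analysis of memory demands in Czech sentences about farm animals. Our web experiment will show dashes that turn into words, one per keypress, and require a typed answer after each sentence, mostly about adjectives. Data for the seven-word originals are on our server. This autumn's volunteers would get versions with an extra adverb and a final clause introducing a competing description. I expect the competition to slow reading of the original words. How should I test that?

The usual move would be to pool both datasets and test for a group effect. But in this online Czech task, readers of lengthened sentences spend about a quarter less time on the original words, whether questions mainly concern adjectives or nouns, even though their recall is poorer. That gap could conceal or reverse your predicted slowing. Its source is still uncertain, so isolate length first.

1. Randomly split one pilot sample between the originals and long versions containing no competing description. Use equal trial counts and the same fillers and question types.
2. Retain words present in both, removing any that finish either sentence or directly follow an addition. Don't adjust for each person's baseline speed beforehand, as that removes the difference you are seeking.
3. Model log(time) ~ length * trial + (1 | participant) + (1 | item), including supported slopes. Use standardized trial numbers, −0.5 for short and +0.5 for long. For length coefficient b, the percentage difference is 100 × (exp(b) − 1).

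If the interval rules out a gap that matters, retain short controls and test them this autumn too. If it doesn't, first try noncompeting controls of equal total length, run alongside your competing versions.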